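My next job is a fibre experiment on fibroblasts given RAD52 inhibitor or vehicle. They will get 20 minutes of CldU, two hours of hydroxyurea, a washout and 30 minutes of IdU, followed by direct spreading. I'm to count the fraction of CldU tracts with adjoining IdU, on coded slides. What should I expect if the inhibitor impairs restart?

I'll be viewing two labelled strands as one line, and a line drawn twice survives one erasure. With RAD52 inhibited, resection apparently can remove one nascent strand while its partner keeps the tract looking complete. That misleads anyone who infers protection from length, which is why protection assays need S1 nuclease to clear the survivor.

It may well happen in these dishes too. But I'm counting whether synthesis resumes. A CldU tract with one surviving strand still enters my denominator, as it should, and adjoining IdU still marks new synthesis.

I'll spread directly, without S1. Impaired restart should give more CldU-only tracts and a smaller dual-labelled fraction than vehicle.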